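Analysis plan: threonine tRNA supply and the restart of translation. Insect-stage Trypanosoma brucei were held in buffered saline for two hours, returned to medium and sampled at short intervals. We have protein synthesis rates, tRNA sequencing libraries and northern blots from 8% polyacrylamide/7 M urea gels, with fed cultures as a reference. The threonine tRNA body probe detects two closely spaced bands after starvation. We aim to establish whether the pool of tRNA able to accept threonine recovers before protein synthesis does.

The close doublet in starved trypanosomes needs attention first. On this gel, threonine tRNA lacking its 3′ CCA tail runs above intact tRNA, despite being three nucleotides shorter. Since only tailed molecules accept threonine, assigning bands by length would invert our recovery curve.

We will therefore identify the bands by their ends before fitting anything.

1. We will deacylate each sample with mild alkali, which also removes any shift due to charging.
2. We will ligate an adapter using a splint that requires complete CCA, alongside a control without ligase. The band that shifts is intact.
3. We will exclude precursors with leader and trailer probes.
4. We will check that tailless reads rise and fall with the upper band, remembering that CCA is absent from the genome. Library bias rules out exact numerical agreement.

Once ligation, sequencing and timing agree, we will calculate the intact fraction as intact/(intact + trimmed), omitting the 3′ half near 37 nucleotides. We will then compare its time to half recovery with that of protein synthesis.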